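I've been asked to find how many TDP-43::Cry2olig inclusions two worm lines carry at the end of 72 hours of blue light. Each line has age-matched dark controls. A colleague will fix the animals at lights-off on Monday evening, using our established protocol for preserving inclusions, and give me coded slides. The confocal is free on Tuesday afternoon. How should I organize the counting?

The obvious worry is that I'll see what I expect in each line, but the coded slides take care of that.

Then there's the overnight gap. Am I treating something as lasting merely because it changes slowly? A short watch can't tell late from absent, as when first-week labeling after a mouse heart attack misses the muscle cells that copy their DNA in week two. In living worms, these inclusions can look immobile after six dark hours and still dissolve at about twelve. Labs get mixed results, so anyone holding live animals overnight should check their strain.

But that requires living neurons to spend hours in darkness, and mine get none. Fixation preserves Monday's state, which is exactly what I was asked about.

I'll book Tuesday, store the slides as usual, count along 20 micrometers of neurite from the cell body, and subtract each line's dark-control mean.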